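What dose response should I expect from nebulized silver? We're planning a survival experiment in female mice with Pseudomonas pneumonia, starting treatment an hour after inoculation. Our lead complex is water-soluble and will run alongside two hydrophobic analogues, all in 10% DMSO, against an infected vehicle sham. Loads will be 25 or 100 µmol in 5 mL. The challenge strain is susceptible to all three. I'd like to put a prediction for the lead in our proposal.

Best answer: People will ask about silver resistance, but your strain's susceptibility answers that.

I'd look at the fact that your lead travels in a solvent chosen for other compounds. It's tempting to think that anything given to every animal just moves the baseline. But an ingredient can also change how a treatment performs, and by different amounts at different doses. Then the shape of the curve changes, and subtracting a vehicle control won't restore it.

In water, I'd expect your lead to protect better at 100 µmol than at 25. In 10% DMSO, be prepared for the opposite. Soluble silver complexes in this model appear to lose most or all of their high-dose advantage, while the low-dose result can move either way. Nobody has established why, and the evidence covers too few compounds to predict a number for yours. The risk is that you report a weak lead with a low dose ceiling, when both belong to the formulation.

Giving DMSO to all the groups doesn't cancel it, so change the design before writing the prediction. Put the lead in sterile water at both doses. Keep the analogues in the lowest common DMSO percentage that dissolves their top doses. Run a concurrent infected sham for each vehicle, adding about 1 mM phosphate if the blanks need ions to nebulize. Retain the lead in DMSO, at 25 and 100 µmol, purely as a bridge, and compare its benefit over matching sham between vehicles. Make your prediction of rising survival for the water arms only.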